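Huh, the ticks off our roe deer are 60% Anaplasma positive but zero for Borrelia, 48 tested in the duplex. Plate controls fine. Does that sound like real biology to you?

Yes, that's just what I'd expect. Roe deer are very commonly infected with Anaplasma phagocytophilum, so feeding ticks pick it up with the blood. They're also incompetent hosts for Lyme Borrelia, and their complement kills the spirochaetes, so even previously infected ticks often test negative after feeding.

The one technical check worth doing is a Borrelia spike, since abundant Anaplasma can mask a weak second target. In some labs, though not all, occasional extracts of ticks taken off hosts also block one target while the other amplifies, so check all 48. Add a little Borrelia control to each reaction at your usual template volume and compare with the same spike in water. If it comes up on time throughout, carry on. If it's delayed or missing, rerun Borrelia alone at 2 µl or less per 25 µl reaction, with and without the spike.

When you write it up, keep three things in mind:

1. Zero out of 48 is compatible with a true prevalence of up to about 7%, and ticks from the same deer aren't independent, so give the number of animals too.
2. The 60% partly reflects deer blood in the ticks, so it isn't the prevalence in questing ticks. Break it down by stage, sex and engorgement if you can.
3. Roe deer mostly carry Anaplasma strains that are rarely linked to human disease, so you'd need groEL typing before saying much about risk.

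If you want to know the local Borrelia risk, flag some ticks from the same ground.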